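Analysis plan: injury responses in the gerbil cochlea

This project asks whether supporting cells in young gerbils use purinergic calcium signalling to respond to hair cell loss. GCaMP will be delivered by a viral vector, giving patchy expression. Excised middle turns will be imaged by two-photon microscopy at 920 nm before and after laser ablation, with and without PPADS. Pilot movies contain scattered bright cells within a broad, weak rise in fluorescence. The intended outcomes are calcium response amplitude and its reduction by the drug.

We will compare every outcome with identically ablated cochleas from several littermates given no GCaMP. Age, turn, depth, power, gain and lesion size will be matched.

This is necessary because injured mouse epithelium can brighten without indicator, for roughly a minute and in a PPADS-sensitive way. Recovery and drug block therefore cannot establish a calcium origin. The evidence is narrow, so our controls will establish whether gerbil tissue behaves similarly.

GFP staining will identify expressing cells, which will be outlined separately from non-expressing neighbours and diffuse patches. After background subtraction, we will calculate ΔF = F − F₀, where F₀ is the 30-second pre-ablation mean. A response must exceed baseline by three standard deviations and then decline. Group comparisons will use ΔF alongside ΔF/F₀, since low baselines inflate ratios.

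In both groups, each cochlea will receive one lesion before PPADS and another at a fresh site during treatment. Drug-free pairs will control for order.

We will conclude that PPADS reduces calcium signalling only if responses follow expressing cells and both their amplitude and their reduction clearly exceed those without indicator.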